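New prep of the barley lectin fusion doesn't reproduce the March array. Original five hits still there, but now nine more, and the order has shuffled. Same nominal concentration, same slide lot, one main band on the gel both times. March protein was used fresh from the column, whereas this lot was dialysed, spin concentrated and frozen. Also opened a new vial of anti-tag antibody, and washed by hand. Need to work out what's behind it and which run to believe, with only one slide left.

My best bet is that concentrating and freezing produced soluble aggregates, whose extra avidity lifts weak binders and reshuffles rankings. An SDS gel wouldn't show them. Next, if this is an MBP fusion, dialysis removed the elution maltose, freeing the tag to bind starch-type glucans. The new antibody and gentler washing are less likely. For now, trust the five shared hits, but neither ranking.

Before using the slide, look at the nine extras. Relatives of the original five suggest avidity, while maltooligosaccharides implicate MBP. Unrelated spots suggest the antibody or stickiness, and patchy background suggests washing. Check the prep by gel filtration or DLS, since spinning won't clear small aggregates, and remeasure its concentration.

Then take the correctly sized gel filtration peak, ideally from a fresh prep, and use it unfrozen and unconcentrated, matching March's buffer (including any maltose), concentration and washing. If the tag is MBP and either run has starch-type hits, those are suspect even with maltose present, so use the tighter-binding maltotriose instead (10 mM during binding, 1 mM in washes). If the slide has subarrays, compare the clean protein with the frozen lot and the new antibody alone, spending spare wells on dilutions. If it is a single array, apply antibody alone, scan, then reblock and add the clean protein.

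If the extras vanish, believe the March hits that remain. Discard any that appear with antibody alone. Any extras that persist only with lectin are candidates to confirm by plate assay with sugar competition, which costs no slides.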